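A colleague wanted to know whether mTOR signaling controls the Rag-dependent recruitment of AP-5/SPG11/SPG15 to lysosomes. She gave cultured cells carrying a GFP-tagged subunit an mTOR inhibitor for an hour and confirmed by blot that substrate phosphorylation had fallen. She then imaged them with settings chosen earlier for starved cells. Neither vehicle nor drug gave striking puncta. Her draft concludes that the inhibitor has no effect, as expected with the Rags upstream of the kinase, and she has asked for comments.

The draft checks for a gain, but the likely response is a loss that these settings could miss. In HeLa cells, an hour of mTOR inhibition pushes this complex below its already faint fed level, while starvation raises it. Being upstream does not insulate the Rags from the drug. Starvation clears mTORC1 from lysosomes, whereas inhibitors can hold it there, where it may obstruct other Rag partners. I would repeat the work as follows.

First, tabulate kinase activity, Rag nucleotide state and mTORC1 location separately. Fed cells have active, lysosomal kinase and GTP-loaded RagA. Starved cells have inactive, dispersed kinase and GDP-loaded RagA. Drug-treated cells should have inhibited, lysosomal kinase, with the Rags presumably still in their fed state. Base the prediction on location.

Second, run vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin together for an hour. Stain mTOR and LAMP1 alongside the subunit, checking that mTOR disperses only with starvation. Her blot cannot make that distinction.

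Third, make a decrease visible, which is the most important practical repair. Amplify the tag with an antibody, and define the floor using RagC knockdown or an hour of 100 nM wortmannin, which depletes the PI3P the complex needs. Vehicle must sit clearly above that floor.

Fourth, count puncta per cell using a single threshold, including empty cells. Divide the treated mean by the vehicle mean within each replicate. Avoid overall brightness, since released protein can make a cell look brighter.

Finally, test whether RAPTOR knockdown prevents any drug-induced loss. This rescue is only a proposal, and competition should be called a hypothesis. The knockdown alone does not visibly boost SPG15 recruitment, GDP-locked RagC recruits both complexes together, and direct Rag binding is unproven. She should also restrict her conclusion to the cell type and treatment time she tests.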